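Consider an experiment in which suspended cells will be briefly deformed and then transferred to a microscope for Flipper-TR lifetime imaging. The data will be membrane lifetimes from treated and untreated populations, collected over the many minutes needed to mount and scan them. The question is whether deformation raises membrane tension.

Each reading equals baseline plus whatever response remains, so slow imaging misses brief changes. Sampling must therefore happen early. In prestained MCF-7 suspensions, prompt paraformaldehyde fixation retains a lifetime increase. Tension-dependent lipid packing, conceivably held by protein crosslinks, is a likelier source than uneven fixative action on swollen or perforated cells.

Comparing like with like then gives:

Relative change = (fixed treated lifetime / identically fixed control lifetime) − 1.

Test whether hypoosmotic swelling lengthens your cells' lifetime both live and fixed. If so, stain alive, fix within about a minute of deformation, and apply this formula.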